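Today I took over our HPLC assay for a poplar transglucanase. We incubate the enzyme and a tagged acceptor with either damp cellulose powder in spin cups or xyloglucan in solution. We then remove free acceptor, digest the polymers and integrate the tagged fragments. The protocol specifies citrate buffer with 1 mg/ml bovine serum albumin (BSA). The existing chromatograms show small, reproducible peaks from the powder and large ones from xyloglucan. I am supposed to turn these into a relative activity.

My worry lies upstream of the column. That albumin is only 0.1%, so the enzyme could be clinging to the powder where it first lands and meeting very few chains. I would get small, reproducible peaks even from an enzyme that handles cellulose well.

I need fresh reactions on both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% BSA, with every cup holding 20 mg of powder and 20 µl of mix. If the surface is responsible, the powder peaks should grow substantially by about 3% while the xyloglucan peaks stay similar. If both grow, I should suspect general stabilisation. That dose comes from just one enzyme, and ours may differ.

The cups also make retention easy to measure. I will keep an acceptor-free series humid overnight, add buffer for six hours, spin, and assay the filtrates on xyloglucan. Dividing each activity by that from a matching powder-free cup gives recovery, which should improve with BSA if adsorption matters.

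My reported ratio will use the least BSA that nearly maximises the powder rate, with that concentration written beside it.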